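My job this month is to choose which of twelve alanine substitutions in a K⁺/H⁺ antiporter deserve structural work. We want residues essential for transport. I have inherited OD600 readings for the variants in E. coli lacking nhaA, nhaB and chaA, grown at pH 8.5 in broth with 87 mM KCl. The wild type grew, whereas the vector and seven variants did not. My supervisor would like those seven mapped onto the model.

Before mapping anything, I need to know that no growth means no transport. At pH 8.5 it may not, since cells with a working antiporter can fail there. Simply dropping to pH 8.0 would blur the answer, because the added potassium lets the host grow unaided.

I will therefore repeat the test at pH 8.0 with no added KCl. Each litre gets 10 g tryptone, 5 g yeast extract and 100 mM HEPES–Tris, without NaCl, KOH or NaOH. Starters grown without KCl at pH 7.0 to an OD600 of 1.0 go in at 1%, and I will read them after 24 hours at 37 °C.

Support for these conditions is limited, so my controls must justify them. Everything should grow at pH 7.0. At pH 8.0, wild type should grow while vector and a Na⁺(Li⁺)-only antiporter fail.

Any variant that rescues comes off the essential list. The rest get retested with 87 mM KCl, in case their affinity is merely weaker, and checked for expression before I map them.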